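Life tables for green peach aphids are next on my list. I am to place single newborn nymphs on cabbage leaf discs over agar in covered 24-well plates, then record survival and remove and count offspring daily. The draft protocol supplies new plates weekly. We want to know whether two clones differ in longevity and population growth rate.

That weekly interval needs checking. Males of some Drosophila strains in film-sealed wells survive worse with weekly plate changes than with changes every 2–3 days. I don't know whether aphids do, but housing deaths would distort my tables.

I'll try both intervals for four weeks, with at least two plates per clone per interval, scored on identical days. Only comparably good survival would justify weekly changes over that span. Meanwhile, both clones get fresh plates and discs every 2–3 days, with aphids caged on plants as my lifespan reference.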